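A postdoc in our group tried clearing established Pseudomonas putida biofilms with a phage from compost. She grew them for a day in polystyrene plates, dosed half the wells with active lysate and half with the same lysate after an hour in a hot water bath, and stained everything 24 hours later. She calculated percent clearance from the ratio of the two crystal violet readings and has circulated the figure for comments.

This figure may overstate clearance. Heated lysate can stimulate biofilm, so active phage could appear effective while removing nothing. These two groups cannot settle that. Repeat the assay with additional wells given an equal volume of plain medium, then divide each lysate's blank-corrected mean by the medium mean from the same run. Clearance is 100 × (1 − active/medium). Give heated lysate its own bar. The stimulation has not appeared in every lab, so check whether heated/medium exceeds one here. If it does, the first calculation flattered the phage.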